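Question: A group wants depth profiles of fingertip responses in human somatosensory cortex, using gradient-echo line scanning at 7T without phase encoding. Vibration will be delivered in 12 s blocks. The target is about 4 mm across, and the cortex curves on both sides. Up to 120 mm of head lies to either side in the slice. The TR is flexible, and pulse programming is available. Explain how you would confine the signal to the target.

Model answer: The task demands both extensive suppression and a precise border. These conflict within a single pulse, because transition width is roughly proportional to band thickness over time-bandwidth product. Two slabs large enough for this head would leave signal well inside their displayed outlines. Curved cortex serving adjacent skin would join the profile, diluting the response and understating laminar differences.

Standard slabs set 4 mm apart therefore cannot be assumed to give a 4 mm line. Some systems yield 7–9 mm, and others get there only with overlap. Calibration starts at or just above the intended gap and proceeds into overlap only while sufficient centre signal remains. Its realistic limit is 6–9 mm, as further narrowing heavily saturates the target itself.

This target calls for dividing the work among four SLR bands. Define the line with two 15 mm bands placed 3 mm apart (time-bandwidth product 19, 7.8 ms, 110°). Cover the remaining head with two 120 mm bands (product 2.7, 3.8 ms, 120°), keeping their soft edges clear of the line. Apply root flipping to lower peak power, and choose a TR near 250 ms to accommodate SAR. Expect about 4 mm, and verify width and centring on a saturated, phase-encoded image every session.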